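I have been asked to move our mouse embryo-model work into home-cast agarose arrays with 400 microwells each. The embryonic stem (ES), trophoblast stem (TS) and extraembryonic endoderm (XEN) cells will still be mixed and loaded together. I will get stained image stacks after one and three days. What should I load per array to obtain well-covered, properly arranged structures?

I need to think per microwell. Generous XEN is tempting, but too much can enclose ES and lock TS out. I'll aim for five XEN, five to six ES and fourteen TS cells each, which means 2,000, about 2,200 and 5,600 per array.

Labs don't all get the same result, and the threshold is uncertain, so I'll also load arrays with 4,000 XEN, changing nothing else, in three repeats. I must score direct ES–TS contact alongside coverage. I'll stick with 2,000 unless doubling consistently gives more correct structures without more exclusion.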